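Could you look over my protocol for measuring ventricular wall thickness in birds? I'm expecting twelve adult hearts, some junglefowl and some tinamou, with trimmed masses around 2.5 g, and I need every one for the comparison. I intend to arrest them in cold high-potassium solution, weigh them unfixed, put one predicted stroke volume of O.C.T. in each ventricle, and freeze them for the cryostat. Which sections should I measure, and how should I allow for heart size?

The detail that catches my eye is the full stroke volume. Natural as that amount seems, bench experience says to expect it to rupture the right ventricular wall when these hearts freeze. Changing it matters more than your choice of section.

Use half, which leaves the chambers distinct and both walls measurable in adults of your species at this size. Within six hours of death, trim away the atria, fat and outflow tract, then blot and weigh to 0.01 g. Predicted stroke volume in millilitres is 0.175 × M^1.05, with M in grams. A 2.5 g heart gives 0.46 mL, so inject 0.23 mL on each side.

Freeze each heart aligned on its long axis, and take calibrated photographs at transverse steps of 500 micrometres. Working toward the apex, pick the last two consecutive sections that still contain the right atrioventricular valve. In each, average ten measurements along each free wall. To allow for size, divide by 2 × √(A/π), with A the section's total area.

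Since you have none to practise on, give all twelve hearts half of their own predicted stroke volume.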